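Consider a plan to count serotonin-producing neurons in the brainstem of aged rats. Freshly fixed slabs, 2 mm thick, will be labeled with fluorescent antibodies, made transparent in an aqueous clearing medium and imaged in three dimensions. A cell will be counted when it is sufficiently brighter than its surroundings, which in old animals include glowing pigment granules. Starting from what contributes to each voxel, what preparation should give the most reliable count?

A voxel records label signal S plus background B, so detection depends on S/B. Suppose a quencher leaves a fraction b of the background and a fraction s of the signal. Contrast becomes (s/b)(S/B), which is an improvement only when s exceeds b.

Copper sulfate lowers b. In thick archival human blocks prepared for solvent clearing, applying it after immunolabeling, as one would on sections, also lowers s. Applying it beforehand keeps s near one while still removing most background. Whether freshly fixed, aqueous-cleared rat tissue suffers the same loss is unsettled, so regard late treatment as a risk.

The order follows from this. Pigment is present from the start, whereas the label arrives later, so an early bath reaches the pigment without exposing the label. Start with 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in darkness. Wash in PBS for two one-hour periods and overnight, then label and clear.

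As laboratories obtain different results, measure S and B at the surface and center of spare slabs given early, late or no copper, with imaging settings fixed. Expect early treatment to give at least as high a ratio as the others, and if it does, pretreat all the brainstems.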